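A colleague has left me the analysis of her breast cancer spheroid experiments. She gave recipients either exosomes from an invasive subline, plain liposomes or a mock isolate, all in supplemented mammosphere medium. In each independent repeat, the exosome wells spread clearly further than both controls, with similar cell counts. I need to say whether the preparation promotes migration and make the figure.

I'll analyse this as a straightforward addition experiment. Recipients' own exosomes and rich medium can leave no room for a response, which is when suppressing secretion with GW4869 and adding donor exosomes back earns its place. These cells already respond to addition, so that background hasn't hidden the effect. I'll normalise each area to its starting value, plot the differences from controls, and calculate confidence intervals using independent repeats as the unit. I can then report how much the preparation increases migration in this medium, with no inhibitor experiment needed.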